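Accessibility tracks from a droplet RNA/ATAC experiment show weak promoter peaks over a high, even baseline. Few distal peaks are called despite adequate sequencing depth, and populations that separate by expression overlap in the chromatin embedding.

The likeliest cause is tagmentation of DNA from dead cells or damaged nuclei, which buries distal peaks and blurs populations.

Plot TSS enrichment against fragments per barcode. If a good subset exists, keep it and call peaks by RNA cluster. Abundant fragments in empty droplets suggest ambient DNA, so remove dead cells, aiming above 90% viability, and add a wash.

Uniformly poor nuclei suggest over-lysis or chromatin disruption before tagmentation. Compare one, three and five minutes of lysis on ice by bulk ATAC, alongside a fresh cell line, and keep heat and SDS after transposition. If bulk looks good, suspect leftover Tn5 and free adapters. Use EDTA and a wash, but droplet magnesium may still reactivate Tn5. For homemade one-step RT-PCR, add 1 µM unamplifiable decoy duplex to soak up Tn5 and 0.5 µM 3′-blocked adapter-complementary oligo to stop adapter priming (final concentrations), then recheck background. Lowering MgCl₂ from 4 to 2 mM also helps but costs RNA.

More sequencing won't help, so without a good subset, keep the RNA and repeat the preparation.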